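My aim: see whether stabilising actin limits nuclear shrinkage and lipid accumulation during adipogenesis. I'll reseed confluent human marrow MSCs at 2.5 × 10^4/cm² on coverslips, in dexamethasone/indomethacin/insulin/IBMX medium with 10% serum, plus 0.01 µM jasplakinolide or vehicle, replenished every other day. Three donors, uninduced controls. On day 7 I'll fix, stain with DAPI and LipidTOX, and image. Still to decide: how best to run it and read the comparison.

If this comparison misled you despite good controls, one candidate would be cell number. Jasplakinolide can impair division, and crowding affects both nuclear spreading and adipogenesis. However, 2.5 × 10^4 cells/cm² is already near confluence for marrow MSCs, induction medium largely suppresses proliferation, and 10 nM is a low dose. There is little growth left to inhibit, so a density gap large enough to explain the result is unlikely. Your DAPI images will show any cell loss or binucleation directly.

A less visible failure would be a negative result because the drug did too little. Vehicle and uninduced controls cannot reveal that. Repeated dosing with a tightly binding compound makes some activity plausible, but I would check the ratio of filamentous to soluble actin in parallel wells. Phalloidin brightness is unsuitable because jasplakinolide competes for its binding site.

The other possibility lies in the imaging. A nucleus that rounds up loses projected area without necessarily losing volume, and actin tension affects that flattening. This could account for a sizeable part of an area change, so take z-stacks if you mean shrinkage in volume.

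The design is sound to run. Let the cells attach equally, then begin induction and drug together with matched DMSO, including drug-treated uninduced coverslips. Fix in methanol-free formaldehyde, avoid detergents and solvent-based mountants, and image promptly at fixed settings. Measure nuclear area and volume, lipid per cell and the lipid-positive fraction, comparing treatments within each donor. Induction should give smaller nuclei and early droplets by day 7. If treated nuclei stay closer to uninduced size and lipid is lower at similar density, you can conclude that actin stabilisation limits both changes. That would not show that nuclear shrinkage causes lipid accumulation, since both could follow from slower differentiation.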